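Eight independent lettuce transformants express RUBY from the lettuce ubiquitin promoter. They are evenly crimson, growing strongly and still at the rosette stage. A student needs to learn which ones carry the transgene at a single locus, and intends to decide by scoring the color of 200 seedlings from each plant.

Most people would self each plant and test for a 3:1 ratio. Yet evenly crimson plants with this promoter yield only around 0–50 selfed seeds, apparently from male sterility that neither strong growth nor yellow pollen reveals. The 200 seedlings are unlikely to exist.

Build the test on the eggs, which still function. Grow staggered wild types, dab their pollen on the crimson plants' stigmas from the first bloom onward, and gather the tagged heads two weeks later.

An egg lacks a given hemizygous insertion with probability 1/2, and lacks all k unlinked insertions with probability (1/2)^k. Wild-type pollen contributes none, so

pigmented fraction = 1 − (1/2)^k.

One locus gives 50% and two give 75%. At 50%, the standard error for 45 seedlings is √(0.25/45), about 7.5 percentage points, so 40–50 cross progeny usually separate the two. Score any selfed seed apart, against 1 − (1/4)^k.

Count pink seedlings as carriers, list patchy ones separately as probably silenced, and genotype surplus greens. The fertility estimate has thin support, so check filled seed early and keep crossing.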